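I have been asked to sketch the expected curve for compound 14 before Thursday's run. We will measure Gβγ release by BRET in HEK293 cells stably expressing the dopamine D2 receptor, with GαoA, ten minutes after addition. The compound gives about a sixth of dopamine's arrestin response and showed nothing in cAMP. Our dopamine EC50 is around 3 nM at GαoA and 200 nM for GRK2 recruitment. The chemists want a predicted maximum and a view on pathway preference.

My first thought is to raise the arrestin figure to perhaps 60%. But dopamine is nearly seventyfold more potent at GαoA than in recruitment, which suggests many spare receptors. Even feeble activation should saturate this sensor, and the blank cAMP result does not rule that out. I will draw a full-height curve at 95-100% of dopamine, with a smaller potency shift between assays than dopamine shows.

I will dose up to 10 µM and leave the fitted maximum free. Results differ between labs, so I need aripiprazole on the plate to check our cells. If it matches dopamine, these plateaus cannot rank efficacy. For that I will use Gαi1 or arrestin, also at ten minutes, with GRK2 held constant.

A tall GαoA curve beside a short arrestin curve will not establish preference. I will fit the operational model to each pathway, obtain log(τ/KA), where τ is efficacy and KA is the functional dissociation constant, and subtract dopamine's value. I will report bias only if those differences differ significantly between pathways, and then check it against Gαi1.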